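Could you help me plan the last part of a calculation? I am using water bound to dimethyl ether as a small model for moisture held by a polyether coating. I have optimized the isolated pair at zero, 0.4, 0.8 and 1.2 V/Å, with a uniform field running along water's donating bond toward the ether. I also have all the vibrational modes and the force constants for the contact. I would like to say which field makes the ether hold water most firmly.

Rank the fields by binding energy, since your force constants measure the well's curvature and you need its depth. Optimize water and ether separately in each field, dipoles aligned, so their individual stabilization isn't counted as binding. Then find the largest D(F) = E_water(F) + E_ether(F) − E_pair(F).

Use a growing donor O–H red shift as corroboration, with isolated water as your control. Be careful at 0.4 V/Å, because near 0.5 a red shift can accompany unchanged or slightly weaker binding. That boundary is uncertain for ethers, so plot shift against D and follow the energy.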